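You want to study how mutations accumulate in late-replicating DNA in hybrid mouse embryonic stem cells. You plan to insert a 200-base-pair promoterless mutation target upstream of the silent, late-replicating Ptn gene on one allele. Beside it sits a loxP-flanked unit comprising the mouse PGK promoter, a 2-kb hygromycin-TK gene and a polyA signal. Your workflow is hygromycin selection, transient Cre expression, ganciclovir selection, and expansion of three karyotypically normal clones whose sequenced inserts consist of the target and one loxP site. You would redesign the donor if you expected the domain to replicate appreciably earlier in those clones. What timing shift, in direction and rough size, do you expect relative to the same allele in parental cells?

The relevant comparison is between the parental allele and the final edited allele, which carries 200 base pairs of promoterless target and a 34-base-pair loxP site. Replication timing is organized over hundreds of kilobases. An insert this small, with no promoter or designed enhancer activity, offers no evident means of advancing origin firing across such a domain.

The strongest case for an advance lies in the history of the allele. During hygromycin selection, PGK drives transcription inside a normally silent region, and selection favours cells that keep it active. This could open chromatin, move the locus away from the nuclear lamina and make it replicate earlier. If early replication then promoted the assembly of chromatin that replicates early again, the altered state might outlast the cassette.

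Such memory would need to sustain itself without its cause. Cre removes the promoter together with the transcription unit, transcription-associated acetylation turns over quickly, and inherited histones are diluted during the roughly twenty divisions needed to expand a clone. Timing is re-established in each G1 phase, and the native sequences and cell state that made Ptn late remain in place. Nothing in the design supplies a feedback loop, so reversion is much more likely than persistence.

Ganciclovir resistance alone could reflect a silenced or mutated TK gene, but the sequenced inserts establish excision. Normal karyotypes argue against gross rearrangement. Any timing difference between the two strain backgrounds is removed by comparing the same allele before and after editing.

Expect essentially no timing shift in either direction, with any difference lying within ordinary clonal and measurement variation, roughly half an hour or less. Confidence is high that the edited Ptn domain will be late-replicating in all three clones, even if it advanced while PGK was present. Proceed with the donor as designed.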